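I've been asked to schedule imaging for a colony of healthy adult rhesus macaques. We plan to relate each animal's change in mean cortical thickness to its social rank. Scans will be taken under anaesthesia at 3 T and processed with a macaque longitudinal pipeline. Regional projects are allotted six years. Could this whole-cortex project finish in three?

The shorter schedule rests on a spatial average being much better than its pieces. But merging pieces flattens real individual differences while it flattens noise, and only the ratio counts.

With two scans, halving the interval quadruples the error variance of each monkey's slope. Unless averaging repays that, we could miss a real link to rank.

In healthy adult humans, slope variance and error shrink about equally, leaving mean thickness only around or slightly above a typical region. For anaesthetised macaques and another pipeline, that's just a suspicion. To settle it, I'll seek archives with four or more scans over more than four years for slope variance, S, and separate-day rescans for error, E, from several colonies, since rankings may not transfer. I'll compare the mean's S/(S + E/4.5) with the regions' S/(S + E/18), and keep six years unless the mean consistently holds up.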